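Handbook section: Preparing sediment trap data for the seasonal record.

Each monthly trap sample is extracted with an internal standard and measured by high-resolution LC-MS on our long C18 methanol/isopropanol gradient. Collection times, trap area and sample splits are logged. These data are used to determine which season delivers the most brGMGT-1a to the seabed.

1. Locate brGDGT-1a at m/z 1022.010, because it provides the retention reference.
2. Search m/z 1019.994 directly after it, then across the run. Expect twin maxima roughly 0.4 and 0.7 minutes later. An early window modelled on isoprenoid GMGTs would miss them and spoil the seasonal record.
3. Extract within about 3 ppm, since the target's second carbon-13 isotope peak is only about 9 ppm below the reference ion.
4. Fragment every candidate and require suppressed loss of a whole alkyl chain. This excludes brGDGT-1b, which has the same mass.
5. Compare a characterised extract in normal and reversed phase, and record our own offsets. The guide values derive from one method, so spacing and splitting may differ here.
6. Total both confirmed peaks across their proton, ammonium and sodium adducts, so that changing isomer or adduct proportions do not imitate seasonality.
7. Normalise to the internal standard, sample split, trap area and collection time. Report relative fluxes, because absolute amounts need a response factor.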